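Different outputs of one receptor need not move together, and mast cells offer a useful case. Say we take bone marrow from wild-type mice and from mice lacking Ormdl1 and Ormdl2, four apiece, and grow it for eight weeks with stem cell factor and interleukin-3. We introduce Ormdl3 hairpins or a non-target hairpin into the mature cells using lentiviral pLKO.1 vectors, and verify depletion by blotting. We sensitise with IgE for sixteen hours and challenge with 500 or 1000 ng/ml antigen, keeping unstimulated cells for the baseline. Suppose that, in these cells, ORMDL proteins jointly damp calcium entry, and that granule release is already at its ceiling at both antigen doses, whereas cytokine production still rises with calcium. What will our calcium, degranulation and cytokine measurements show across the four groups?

I have four groups: wild-type controls, Ormdl3 knockdown alone, the double knockout, and the double knockout with knockdown. If the proteins jointly damp calcium entry, removing more of them should release more of the brake, provided nothing else limits the response first.

I start with whether a reagent runs short. Roughly 100,000 receptors per cell at a million cells per ml amounts to about 0.2 nM. A typical 1 µg/ml of IgE is about 5 nM, so sixteen hours should load all groups well. For an albumin-based antigen, the two doses are roughly 7 and 15 nM, also in excess. Doubling the antigen may add little, or even slightly reduce productive cross-linking, but that should not reorder the groups.

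Next I ask whether the calcium indicator could saturate. Fura-2 has a dissociation constant around 0.2 µM, against resting calcium near 0.1 µM and peaks of roughly 0.5 to 1 µM. That could compress peak differences somewhat, but the lower, sustained phase, which reflects entry, should stay readable. Granule release draws on a finite store and largely finishes within 10 to 30 minutes, whereas cytokines are synthesised over hours and can accumulate the effect of a modestly stronger signal. The ceiling on one therefore need not cap the other.

I expect antigen-induced calcium to be lowest in wild-type cells with the non-target hairpin, highest in double-knockout cells with Ormdl3 knockdown, and intermediate in the two partly depleted groups. The information given does not rank those two, and redundancy could leave either close to control. Degranulation should rise well above baseline but be about equal across all four groups at both doses. Cytokines such as TNF and IL-6 should follow calcium, with the greatest output when all three ORMDL proteins are depleted.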